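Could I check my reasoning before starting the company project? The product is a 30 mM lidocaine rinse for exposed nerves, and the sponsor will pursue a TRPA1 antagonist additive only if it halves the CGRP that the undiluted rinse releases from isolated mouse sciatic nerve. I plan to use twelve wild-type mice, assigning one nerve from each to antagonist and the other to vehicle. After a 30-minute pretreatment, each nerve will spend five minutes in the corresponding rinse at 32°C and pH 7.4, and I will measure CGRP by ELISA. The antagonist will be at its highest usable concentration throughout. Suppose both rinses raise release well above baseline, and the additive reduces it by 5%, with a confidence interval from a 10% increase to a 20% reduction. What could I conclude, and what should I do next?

The sponsor needs a 50% reduction, and our interval reaches only 20%. That looks like a clear no, so let's see whether anything could be hiding a halving.

Could basal release dilute the effect? If the percentages refer to total CGRP, and the rinse gives an assumed three times baseline, a 20% fall removes 0.2 × 3 = 0.6 baseline units from an evoked 3 − 1 = 2, or 30%. Reaching 50% would require release of only about 1.7 times baseline, since 0.2 × 1.7 / 0.7 is roughly 0.5. Release well above baseline makes that unlikely, and a larger response only strengthens the conclusion.

Could 30 mM lidocaine be too strong a stimulus? It can also activate TRPV1 and may release CGRP through other routes, so blocking TRPA1 might achieve little even if that channel contributes. A diluted rinse might reveal an effect, but the sponsor's criterion concerns the undiluted product.

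Could blockade be incomplete? Possibly, but we have pretreated for 30 minutes, six times the five-minute exposure, and kept the antagonist at its highest usable concentration. If that is insufficient, it is a limitation of the additive. Knockout nerves or an agonist challenge could help explain the failure, but wouldn't reverse it.

Are twelve mice too few? Pairing the nerves removes much of the variation between animals, and the interval already reflects the sample size.

Provided the ELISA readings lie within the standard curve, we could conclude with high confidence that this additive does not halve release from this rinse under these conditions. We couldn't conclude that TRPA1 plays no part, or that the effect is exactly zero. I would run the study as planned and, given that result, report the estimate and interval and recommend that the sponsor drop the additive.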